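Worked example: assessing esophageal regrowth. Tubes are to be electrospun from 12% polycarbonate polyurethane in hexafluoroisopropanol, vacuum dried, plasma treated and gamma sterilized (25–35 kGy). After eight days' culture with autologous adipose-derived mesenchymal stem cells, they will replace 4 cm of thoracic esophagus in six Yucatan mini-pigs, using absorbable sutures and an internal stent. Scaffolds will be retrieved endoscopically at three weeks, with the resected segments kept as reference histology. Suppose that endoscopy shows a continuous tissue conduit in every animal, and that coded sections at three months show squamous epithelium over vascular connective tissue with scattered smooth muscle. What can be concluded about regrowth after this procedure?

This kind of scaffold is a temporary template. It bridges the gap and carries the seeded cells while the animal lays down a sleeve of vascular tissue around its outside. As the sutures loosen, the tube can be withdrawn through the lumen, and epithelium spreads along the sleeve from the cut ends.

Could the porous tube weaken enough to spoil the test? It would have to tear or collapse within three weeks. Polycarbonate polyurethane resists hydrolysis and degrades over many months to years, and the stent holds the lumen open meanwhile. A failure that mattered would appear as a leak or a break in the conduit, yet all six animals have continuous tissue. By the time sections are taken, the scaffold has been gone for about ten weeks, so its strength has no bearing on what they show.

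The procedure therefore supports regrowth of a continuous, living conduit across a 4 cm thoracic esophageal gap in these mini-pigs, with a squamous lining, vascular connective tissue and some smooth muscle by three months. Compared with the resected segments, this is a partly rebuilt wall, since scattered muscle falls short of the organized layers of native esophagus. The finding applies to the procedure as a whole, with scaffold, cells and stent together.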